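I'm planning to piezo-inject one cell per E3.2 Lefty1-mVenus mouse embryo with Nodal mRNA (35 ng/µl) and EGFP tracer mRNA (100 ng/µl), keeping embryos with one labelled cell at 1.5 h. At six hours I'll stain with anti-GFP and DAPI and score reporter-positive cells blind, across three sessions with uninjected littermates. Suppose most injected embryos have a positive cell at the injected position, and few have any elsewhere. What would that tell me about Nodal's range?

A positive cell at the injection site and little elsewhere sounds like Nodal acting only on the cell that makes it. For that to follow, the signal there has to be a response to Nodal. I wonder whether the puncture or the mRNA load could switch Lefty1 on, since uninjected littermates experience neither. I don't see a strong reason to expect that, but thinking about what the tracer does raises a much more direct problem.

Your tracer is EGFP and your reporter is mVenus. They differ by only a handful of amino acids, and ordinary anti-GFP antibodies recognise both. You're keeping embryos precisely because one cell contains EGFP, which is stable enough to be there at six hours. That cell, or its daughters, will therefore stain whether or not the reporter ever turns on. You'd get the same picture with no Nodal mRNA, or in an embryo without the transgene. Blind scoring and three sessions would simply reproduce it.

Could the lack of signal elsewhere still mean something? If those counts match the uninjected littermates, you've detected no extra induction in other cells. But without a readable response in the injected cell, you don't know that the mRNA produced enough active Nodal to induce anything. Short range, an ineffective dose and too little time would all look alike.

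I'd switch to a tracer such as H2B-mCherry, which anti-GFP won't recognise, and confirm that injected non-transgenic embryos are blank in the reporter channel. I'd also use tracer-only injections as the comparison, which covers the puncture question. Then you can score Venus in the injected cell, its immediate neighbours and more distant cells.

As planned, the result would tell you essentially nothing about Nodal's range, because the tracer alone accounts for the positive cell.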